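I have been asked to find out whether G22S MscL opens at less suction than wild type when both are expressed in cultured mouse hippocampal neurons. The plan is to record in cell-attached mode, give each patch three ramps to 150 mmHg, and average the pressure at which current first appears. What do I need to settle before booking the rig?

The words "current first appears" would let two different events count as one threshold. In rat cortical neurons, MscL gives partial responses, which are bursts of small currents, and full ones, which are larger, quieter and shut sharply on release. The variants nearly tie on partial thresholds, yet G22S needs roughly 50 mmHg less suction for a full response. My average could bury that gap.

I can't assume mouse hippocampal cells behave alike, so I'll give a few patches per variant about ten identical ramps and plot waveform and threshold by cycle. Anecdotally, partial responses often come first, so three ramps might stop too soon.

I need coded files so that I can sort waveforms without knowing the variant. Each cell will count once, and I'll report patches that never respond fully and book extra time to replace them. Excised patches will be my cross-check.

If the pilot is full and stable from the outset, three ramps will do. If both shapes appear, I'll keep the later sweeps and compare full thresholds.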